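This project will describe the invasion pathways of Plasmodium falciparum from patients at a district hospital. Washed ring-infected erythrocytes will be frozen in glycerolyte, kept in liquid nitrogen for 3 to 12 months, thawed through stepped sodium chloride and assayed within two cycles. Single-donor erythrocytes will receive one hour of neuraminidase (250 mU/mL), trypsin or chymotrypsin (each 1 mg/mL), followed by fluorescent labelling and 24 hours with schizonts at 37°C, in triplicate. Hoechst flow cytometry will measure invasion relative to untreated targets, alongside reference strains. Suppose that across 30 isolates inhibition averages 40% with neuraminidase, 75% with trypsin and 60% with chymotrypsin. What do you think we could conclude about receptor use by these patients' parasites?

Each inhibition value compares the same parasite preparation entering the same donor's cells, with and without enzyme treatment. Poor recovery after thawing, starting parasitaemia and schizont maturity therefore largely cancel. Unlabelled erythrocytes carried over with the parasites are present in both arms, and the label excludes them from the count.

One thing that would not cancel is an effect of treatment beyond receptor removal. Residual protease could damage merozoites, or treated cells could label differently. However, ordinary washing and the subsequent labelling steps dilute the enzymes by orders of magnitude, and a staining difference would have to push targets into the unlabelled gate, which would be conspicuous. Neither is a likely source of 40 to 75% inhibition.

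The other difference lies between the thawed parasites and those in the patient, and reference strains cannot correct for it. Freezing loses some parasites, and culture can change clone proportions or ligand expression. To reshape an average across 30 isolates, though, this would need to favour one pathway strongly and consistently. Rings are the stage that survives glycerolyte freezing best, the invasion ligands are made afresh later in the cycle, and two cycles leave little room for selection. Individual mixed infections may shift, but a large common bias is unlikely.

The results would support the conclusion that these patients' parasites rely substantially on trypsin-sensitive and chymotrypsin-sensitive receptors, with only partial dependence on sialic acid, since about 60% of invasion persists after neuraminidase. This is consistent with considerable use of sialic acid-independent routes, such as PfRh4 binding to complement receptor 1, alongside glycophorin-dependent invasion. Each enzyme removes several receptors, so the percentages neither identify a particular receptor nor divide invasion into additive shares. The individual isolate profiles would show whether the averages represent one common phenotype or a mixture.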